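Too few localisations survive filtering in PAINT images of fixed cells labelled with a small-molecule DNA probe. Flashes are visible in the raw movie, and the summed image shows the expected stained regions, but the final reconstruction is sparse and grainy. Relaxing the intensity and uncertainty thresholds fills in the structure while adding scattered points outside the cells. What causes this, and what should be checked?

Most likely, real binding events are too dim relative to background, so loosening the filters admits noise along with them. Check these in order:

1. Too few photons are collected per frame. Match exposure to event duration, trying 20, 50 and 100 ms, then raise laser power until photons per event stop improving. Check focus and filters, and compare fresh buffer made to the published recipe. If the probe is a Hoechst conjugate of JF503, JF549 or JF646, try 100 mM Tris, 100 mM cysteamine and 10 mM NaCl at pH 8.0, which makes these brighter than PBS does, at least in fixed E. coli.
2. Background is too high. If the movie is hazy or spots overlap, reduce the probe two- to fourfold and optimise the HILO angle. Use a probe-free sample to reveal autofluorescence.
3. The analysis is miscalibrated. Wrong gain, offset or pixel size distorts photon counts and uncertainties, so suspect this first if crisp, bright flashes are rejected.
4. The movie is too short. If accepted events are good and the structure keeps filling in, record more frames.

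The quickest test is to overlay accepted and rejected fits on raw frames, then compare their photon counts inside and outside cells. Dim outside detections that also appear without probe are noise, while bright ones suggest probe sticking to the coverslip, which calls for cleaner or blocked glass.

For existing data, link consecutive detections before filtering to pool their photons, and set thresholds against the cell-free background. If it remains sparse, render at a coarser resolution.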